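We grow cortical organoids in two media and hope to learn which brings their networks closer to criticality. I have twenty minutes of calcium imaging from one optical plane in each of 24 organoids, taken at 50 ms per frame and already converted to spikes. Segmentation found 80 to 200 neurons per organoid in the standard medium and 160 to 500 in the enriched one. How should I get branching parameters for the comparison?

Compare at one neuron count. Summing a fixed subset into slow frames biases multistep regression downward, often severely below roughly 100 neurons, so keeping every cell could falsely favour the enriched medium.

Repeatedly draw subsets of several sizes from each organoid, sum their spikes, and fit the lag-k regression slopes to b·m^k. With medium labels hidden, find where m stops rising with size. Try 125 or more, but trust your curves, since this threshold is provisional. Average over draws there, report organoids excluded for having too few cells, and check neighbouring counts.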